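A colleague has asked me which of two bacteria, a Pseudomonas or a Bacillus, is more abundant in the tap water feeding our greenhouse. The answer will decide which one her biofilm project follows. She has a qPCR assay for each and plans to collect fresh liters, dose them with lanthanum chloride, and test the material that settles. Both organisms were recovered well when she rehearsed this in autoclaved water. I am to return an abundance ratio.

This ratio depends on two recoveries, and her rehearsal establishes neither. Without autoclaving, tap water may yield no enrichment with lanthanum alone. I will therefore bring the samples to 20 mM sodium bicarbonate (1.68 g per liter) before adding 0.2 mM LaCl₃, mix for 20 minutes, settle for 60, and homogenize the bottom tenth. I will skip pH tuning, since moving between 7 and 9 does not restore capture.

Even with bicarbonate, one species may be captured almost completely while most of another stays suspended. A shared correction could pick the wrong winner. Published support is thin, so I will spike each organism into fresh greenhouse water in replicate, with unspiked bottles for background. Testing both phases will show whether the floc holds clearly more than its 10% share. Comparing the floc yield with a directly extracted spike will give each organism's overall recovery, R.

After converting gene copies to cell equivalents, N, I will report (N_Pseudomonas / R_Pseudomonas) / (N_Bacillus / R_Bacillus). If either is captured poorly, I will switch to membrane filtration.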